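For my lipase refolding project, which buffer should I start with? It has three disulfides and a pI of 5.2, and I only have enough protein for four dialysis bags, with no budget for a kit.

I'd start with 50 mM Tris-HCl at pH 8.5, 0.4 M arginine hydrochloride, 2 mM reduced glutathione and 0.4 mM oxidised glutathione. That pH is well above your pI and supports disulfide exchange, the arginine suppresses aggregation, and the glutathione lets wrongly paired cysteines reshuffle. Set the pH cold with everything dissolved, adding the glutathione just before use.

Use that for the first bag and change one thing in each of the others. Give the second 2 mM calcium chloride, since many lipases need a structural calcium ion. Give the third 1 mM of each glutathione for more oxidising conditions. In the fourth, replace the arginine with 10% glycerol, which is cheap and suits some proteins better. If yours is known to bind calcium, put it in all four and use the second bag to try pH 8.0. Cysteine and cystine make a cheaper redox pair if needed.

Solubilise in fresh 8 M urea with 10 mM DTT, spin, and dilute to about 0.1 mg/mL in the same urea buffer without DTT. Give each bag its own bath, with 100 mL being enough for 1 to 2 mL of sample. Dialyse at 4 °C against each test buffer containing 2 M urea overnight, then 1 M for the day, then none overnight. Finish in 20 mM Tris at pH 8 with 100 mM NaCl, keeping calcium wherever you used it.

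Spin each sample and choose the winner by total activity, because soluble lipase can still be misfolded. The p-nitrophenyl butyrate assay takes only a few microlitres, but needs a buffer blank because the substrate hydrolyses by itself. Save any precipitate, which you can redissolve for another try at half the concentration.

If all four aggregate and your lipase tolerates alkali, retry in calcium-free 20 mM phosphate with 50 mM NaCl, set to pH 8 before adding 50 mM arginine free base. Leave it untitrated, since the rise to about pH 10 to 10.5 may itself limit aggregation. This won't suit every protein, so compare a portion titrated to pH 8, and keep the exposure cold and brief.

Before committing protein, check whether your lipase needs a helper. Burkholderia and many Pseudomonas lipases require their own foldase, and some fungal ones fold much better with their propeptide.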